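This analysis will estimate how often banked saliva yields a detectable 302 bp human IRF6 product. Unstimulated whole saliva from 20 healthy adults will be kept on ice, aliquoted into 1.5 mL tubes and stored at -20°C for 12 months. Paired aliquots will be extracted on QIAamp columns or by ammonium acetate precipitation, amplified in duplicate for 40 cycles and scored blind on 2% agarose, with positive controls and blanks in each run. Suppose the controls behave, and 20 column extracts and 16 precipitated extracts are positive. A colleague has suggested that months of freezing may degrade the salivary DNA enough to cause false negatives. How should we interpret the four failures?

A band at 302 bp requires a few human templates intact across that span, carried into a reaction in which the polymerase can work. A blank lane can therefore mean that template was destroyed, lost during extraction or prevented from amplifying.

Degradation is a reasonable concern, since saliva contains nucleases and storage at -20°C does not stop all damage. However, saliva typically holds micrograms of DNA per millilitre, and each nanogram of human DNA supplies roughly 300 copies of the target. Nearly all would have to be broken within this short stretch to defeat 40 cycles. If storage had done that, the paired column extracts should also have failed, yet all four were positive after the same year in the freezer. Partial fragmentation could make poor recovery matter more, but it cannot by itself explain the split.

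That argument depends on the column bands being real. Saliva contains abundant bacterial DNA, and 40 cycles can reveal contamination. Without human template, though, the expected result would be empty lanes, primer dimers or assorted nonspecific products. A correctly sized band in all 20 extracts, with clean blanks, makes either explanation unlikely.

The remaining difference is extraction. Precipitation can lose a small pellet, leave DNA incompletely dissolved, or carry over mucin, salt and ethanol. A positive control in a separate tube would not reveal inhibition within an individual extract.

The four failures are best read as false negatives of the precipitation workflow, through poor recovery or PCR inhibition, from saliva that still contained amplifiable IRF6. Amplifying a tenfold dilution and a template-spiked portion would help separate the two: rescue on dilution or a suppressed spike indicates inhibition, while a normal spike points to low recovery. Detection after 12 months should be reported as 20/20 with columns and 16/20 with precipitation, although four discordant pairs are too few to establish a general difference between the methods.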